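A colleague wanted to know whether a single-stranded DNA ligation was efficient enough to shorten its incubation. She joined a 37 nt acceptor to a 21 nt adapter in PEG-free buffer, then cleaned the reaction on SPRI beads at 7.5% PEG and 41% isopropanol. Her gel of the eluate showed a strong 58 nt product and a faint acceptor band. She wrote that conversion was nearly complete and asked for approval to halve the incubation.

Reading conversion straight from this gel would credit the ligase with work done by the cleanup. At 41% isopropanol, roughly four-fifths of a 58-mer binds, but only about a tenth of a 37-mer does. A reaction that went halfway could therefore look nearly 90% complete. The acceptor needs about 48% isopropanol even for half recovery.

She should convert the band signals to molar amounts, divide each by its own fractional recovery, and then calculate product/(product + acceptor). That correction is only approximate, since recovery can shift in mixtures and with end modifications.

For the incubation decision, she should run an unpurified aliquot or repeat the cleanup at 51%, where most of the acceptor also binds. A 20 µl reaction needs 65 µl of beads (20% PEG, 2.5 M NaCl) and 89 µl of isopropanol. She can establish the remaining correction by cleaning each length alone and comparing input with eluate by fluorometry. Most free adapter will still be lost, so its absence says little about ligation. The incubation should stay unchanged until conversion has been remeasured.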